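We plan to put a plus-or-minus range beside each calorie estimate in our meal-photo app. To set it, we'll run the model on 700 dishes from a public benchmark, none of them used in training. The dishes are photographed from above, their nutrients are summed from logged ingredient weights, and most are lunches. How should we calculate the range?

Overfitting is the usual fear, but your model has never seen these dishes. I'd look instead at the reference, which is a sum of separately recorded entries. One wild entry passes straight into such a sum, and because a standard deviation squares each miss, it can outweigh hundreds of sound records. An inflated ingredient weight would look like an enormous underestimate, and your users would get a range that mostly reflects bookkeeping. Errors in under 1% of dishes can widen it up to tenfold.

So audit the labels before scoring, official though they are. Look for impossible totals, compare each ingredient with its usual portion, and check that the weights add up. Inspect the photographs of flagged dishes. Correct only on independent evidence, recompute the nutrients, and exclude what can't be repaired. Then calculate the mean of prediction minus reference, ± 1.96 standard deviations, against both original and corrected labels. Report both, with the numbers changed or excluded, and base the app's range on the corrected version.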